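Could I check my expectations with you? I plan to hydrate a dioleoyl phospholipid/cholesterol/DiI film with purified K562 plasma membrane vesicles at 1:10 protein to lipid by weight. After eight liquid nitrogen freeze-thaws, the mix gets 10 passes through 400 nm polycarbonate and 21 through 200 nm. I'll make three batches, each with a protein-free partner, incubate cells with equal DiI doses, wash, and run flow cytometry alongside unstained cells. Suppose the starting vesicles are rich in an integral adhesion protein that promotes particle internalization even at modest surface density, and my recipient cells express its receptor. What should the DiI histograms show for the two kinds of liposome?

The comparison depends on the adhesion protein ending up in the same particles as the DiI. Eight freeze-thaws followed by extrusion should mix the membranes reasonably well. With 31 passes, though, I do wonder whether the filters could hold back protein while letting lipid through. Track-etched polycarbonate binds little protein, and an integral protein in a fluid dioleoyl bilayer travels with its membrane through pores far wider than itself. Some aggregates may be caught, but how much loss would matter?

Roughly, a 200 nm vesicle contains 300,000 to 400,000 lipids, so your ratio gives a few hundred protein molecules per particle. An abundant adhesion protein might account for tens of those. Even if you lost half, and some of the rest faced inward, you would still have the modest surface density you say is enough. Erasing the effect would take nearly complete, selective removal, and nothing here should cause that.

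Equal DiI doses make the brightness comparable, and flow will count both bound and internalized particles, each of which the receptor should increase.

So expect unstained cells at the far left and the protein-free liposomes shifted somewhat to the right by nonspecific uptake. The membrane-containing liposomes should give a broad peak further right still, possibly overlapping the protein-free one. The size of the shift will depend on dose and incubation time, but each batch should have a higher median DiI signal than its protein-free partner.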